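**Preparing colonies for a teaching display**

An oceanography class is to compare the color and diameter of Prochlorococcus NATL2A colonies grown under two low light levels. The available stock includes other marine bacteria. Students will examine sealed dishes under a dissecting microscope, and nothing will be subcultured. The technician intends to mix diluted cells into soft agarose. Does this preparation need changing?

No change is needed. Bacteria lodged in pour-plate colonies become a problem when those colonies are meant to found axenic cultures. That is the occasion to consider dried spots on a filter over helper-seeded agar. These dishes will only be looked at, so purity is irrelevant. NATL2A also forms colonies in pour plates, whereas it does not grow on filters over Henriciella.

1. Dilute an actively growing stock in tenfold steps, so that some dishes should have well-spaced colonies.
2. Prepare seawater containing 0.3% low-melting-point agarose, Pro99 nutrients, 1 mM fresh sulfite and 6 mM bicarbonate.
3. Let it cool to roughly 30°C, stir in the cells and pour matching sets for the two light levels.
4. Seal the dishes once set and incubate them lid upward at the same temperature. Begin well ahead of the class, as growth takes weeks.
5. Select dishes with similar crowding, and label them as mixed cultures.

Use the technician's pour plates and have the students measure the green colonies.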